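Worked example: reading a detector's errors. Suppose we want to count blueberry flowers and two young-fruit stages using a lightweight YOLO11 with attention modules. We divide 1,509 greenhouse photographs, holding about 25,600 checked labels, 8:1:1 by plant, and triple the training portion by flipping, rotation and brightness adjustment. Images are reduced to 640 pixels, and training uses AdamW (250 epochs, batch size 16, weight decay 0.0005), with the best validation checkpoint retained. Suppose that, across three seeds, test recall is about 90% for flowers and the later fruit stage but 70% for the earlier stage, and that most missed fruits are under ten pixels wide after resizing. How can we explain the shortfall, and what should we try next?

YOLO11 predicts objects from feature maps whose finest grid normally has one cell per eight input pixels. A fruit under ten pixels wide spans about one cell, and resizing has already removed much of the detail that separates it from foliage. Attention can reweight the remaining information but cannot restore lost pixels. Small boxes are also scored harshly: shifting an eight-pixel box by two pixels along both axes reduces its intersection over union to about 0.39, below the usual 0.5 threshold.

Might 250 epochs on about 1,200 original photographs have caused memorisation instead? We retain the best validation checkpoint, so late deterioration would not reach the tested model. Moreover, two classes achieve 90% recall on unseen plants, and the misses cluster by size. Overtraining is a poor explanation for that pattern, and there is no reason to shorten the schedule.

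The shortfall is best explained by the earliest fruits being too small at 640 pixels, and its recurrence across three seeds shows that it is systematic. We should next train and evaluate at 1,280 pixels, at roughly four times the computation, or use overlapping tiles from the original photographs. A detection head with a four-pixel stride is another option. Comparing validation recall by original fruit size, alongside precision, should show the largest gain among the smallest fruits.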